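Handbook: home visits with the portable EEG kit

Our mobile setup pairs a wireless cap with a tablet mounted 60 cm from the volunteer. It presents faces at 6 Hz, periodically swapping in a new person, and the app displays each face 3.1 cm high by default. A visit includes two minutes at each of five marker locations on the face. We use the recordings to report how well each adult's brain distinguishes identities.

1. Reset face height to between 7.1 and 8.9 cm, and verify it with a ruler. This gives about 6.7–8.5°, where the identity response plateaus. The default gives only 3°, at which roughly six adults in seven can be expected to miss significance somewhere among the five locations.
2. Measure the viewing distance in every home, because leaning back makes the face smaller on the retina.
3. Keep all five markers, since even tiny faces do not clearly make gaze irrelevant. On a shortened visit, use one just beneath the nasion, a workable choice whose superiority is unproven.
4. Judge success from the identity harmonics, summed over occipitotemporal channels, with z above 1.64 relative to nearby bins. The 6 Hz peak shows only synchronization and survives even when faces are too small.
5. Repeat a failed recording at other markers before reporting poor discrimination, because borderline signals pass or fail by chance.
6. Pilot the kit on colleagues first. Portable equipment may be noisier and need longer recordings.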